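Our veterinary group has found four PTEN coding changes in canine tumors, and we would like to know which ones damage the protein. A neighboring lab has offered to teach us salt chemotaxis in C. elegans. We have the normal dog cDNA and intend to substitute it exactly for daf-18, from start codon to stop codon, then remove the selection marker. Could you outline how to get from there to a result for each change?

Revise the construct first. An exact swap can resemble a knockout despite correct transcription, making a usable protein seem incompatible with worms. Borrow the complete design that supports human PTEN function. It is unproven for dog PTEN, so validate your reference before making variants.

1. After the daf-18 promoter, place GFP::T2A, in-frame dog PTEN with its stop, and the unc-54 3′ UTR. Keep the downstream loxP-flanked neomycin resistance and pharyngeal GFP cassette. Which feature is essential remains unknown.
2. Cut just after the start codon, with roughly 500 bp arms bracketing the worm reading frame. Omit PTEN to make your null.
3. Test reference, null and wild type together on overnight gradients from 50 mM NaCl plugs, allowing 100–200 adults per plate 40 minutes. Compute (A−B)/(A+B) from salt-zone (A) and control-zone (B) counts.
4. Require rescue well beyond plate-to-plate variation. Otherwise, try array overexpression in the relevant tissue before blaming the protein.
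5. Compare your four variants with the reference in that same layout, including an inactive control equivalent to human G129E.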